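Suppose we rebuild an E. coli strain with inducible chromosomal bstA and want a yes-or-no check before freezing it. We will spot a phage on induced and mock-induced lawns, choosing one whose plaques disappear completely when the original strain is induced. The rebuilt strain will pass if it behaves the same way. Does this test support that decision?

Let N plaques appear without induction. At the same dose, P-fold protection on plates leaves about N/P plaques. If N is large and induction leaves none, P must be large.

Induced BstA in E. coli frequently scores higher protection in liquid, which matters when a plate result is weak or negative. Here, passing requires plaques to vanish, and still greater protection in liquid could not alter that yes. We therefore use plates alone, and freeze the strain if its induced lawn is healthy and plaque-free while the control shows abundant plaques.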